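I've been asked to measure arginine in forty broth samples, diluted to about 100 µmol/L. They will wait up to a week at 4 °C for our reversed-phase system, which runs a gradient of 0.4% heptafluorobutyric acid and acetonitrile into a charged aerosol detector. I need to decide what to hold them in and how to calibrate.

Each value will rest on one peak, and a detector can't apportion a peak among things that arrive together. A lipid-linked oligonucleotide in plasma, for instance, elutes as though albumin carried it, even without albumin, possibly riding on another protein of that size.

Arginine has such a companion in anion exchange with amperometric detection. It is barely retained there, and unwashed glass contributes an overlapping peak that grows during storage.

That requires arginine to leave with the early material, however, and our gradient holds it well back. My samples are also ten times the quantification limit. I'll use our usual glass vials, bracket 100 µmol/L with standards, and run the batch normally.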